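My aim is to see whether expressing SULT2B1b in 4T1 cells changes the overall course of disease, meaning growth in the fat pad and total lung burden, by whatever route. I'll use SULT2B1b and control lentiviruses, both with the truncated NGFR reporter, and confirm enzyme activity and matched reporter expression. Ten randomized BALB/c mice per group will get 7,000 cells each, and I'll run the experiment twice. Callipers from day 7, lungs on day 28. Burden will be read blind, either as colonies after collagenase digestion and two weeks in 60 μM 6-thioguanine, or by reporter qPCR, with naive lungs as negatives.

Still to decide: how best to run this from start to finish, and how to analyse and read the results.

With a fixed harvest day, a smaller primary could give fewer lung metastases simply by shedding fewer cells. That could account for much of a lung difference, but it is one of the routes your question includes. It would only undermine a claim about metastasis independent of growth, so you don't need size matching, and adjusting for tumour size would remove part of the effect you want.

The reporter also deserves a thought, since human NGFR can be immunogenic in BALB/c mice. Both arms carry it at matched levels, so it is unlikely to create a large difference by itself. Silencing won't affect qPCR on genomic DNA, and the colony assay detects 4T1 cells whether or not they retain the vector.

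I'd go ahead as designed. Use passage-matched pools, inject equally viable cells into the same fat pad, alternate groups during injection and mix them within cages. Measure two or three times weekly from day 7, calculating volume as length times width squared over two, with humane endpoints set beforehand. On day 28, weigh the primaries and process whole lungs. Choose one burden assay for both runs. I'd use 6-thioguanine colonies, plating serial dilutions so that heavy burdens remain countable and checking beforehand that both lines plate similarly in the drug. If you prefer qPCR, calibrate each line by spiking it into naive lung, which accounts for vector copy number.

Analyse log volume with a mixed model containing group, time, their interaction and experiment, with mouse as a random effect. Compare log lung burden with experiment as a block, deciding in advance how to handle zeros and early euthanasia, and report fold changes with confidence intervals. A reduction in both outcomes means SULT2B1b lessens overall disease, an increase means it worsens it, and a change in just one identifies where the net effect is detectable.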